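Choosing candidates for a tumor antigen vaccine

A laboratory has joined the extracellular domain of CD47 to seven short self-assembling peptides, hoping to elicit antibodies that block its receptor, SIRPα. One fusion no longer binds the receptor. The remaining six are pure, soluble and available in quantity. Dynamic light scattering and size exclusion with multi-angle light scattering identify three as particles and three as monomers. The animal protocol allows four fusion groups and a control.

Only the fusion that has lost binding should be rejected outright. Light scattering describes assembly in the test buffer, and an apparent monomer may nevertheless be considerably more immunogenic than unfused antigen. A particle requirement would discard it without the error ever coming to light.

The four groups should therefore span different peptide types and both size classes. Two measurements can inform the choice. In replicated surface plasmon resonance runs on immobilized SIRPα, slightly slower dissociation than equimolar unfused antigen suggests avidity. In mice given comparably labeled fusion and unfused antigen in opposite footpads, a more persistent popliteal signal suggests better node retention. Imaging must continue for at least 72 hours, since the order at 24 hours can be the reverse. Support for both measurements is limited, so they may promote a candidate but should not eliminate one. Ties go to small or shielded scaffolds.

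Immunization provides the verdict. Match the unfused control for domain boundaries, dose and adjuvant, measure blocking activity and titers to antigen and scaffold, and compare these outcomes with the screening results.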